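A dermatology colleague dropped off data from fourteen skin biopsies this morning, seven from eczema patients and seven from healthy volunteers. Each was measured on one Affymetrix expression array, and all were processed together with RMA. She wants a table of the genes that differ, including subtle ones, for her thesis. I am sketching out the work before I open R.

Unchanged genes keep nearly the same rank even when an array's intensity scale warps. RMA can leave such warping, which tests mistake for regulation, so I'll look for curvature in a difference-versus-average plot of the log2 group means.

If it's there, stable ranks provide my anchors. Excluding controls, I'll whittle the genes to 5,000 in four equal rounds, each time re-ranking and removing those with the largest rank variance across biopsies. Per array, I'll smooth the anchors' x − r over (x + r)/2 (lowess, span 0.25), r being the gene's 25%-trimmed mean. Every gene gets that curve subtracted before testing.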